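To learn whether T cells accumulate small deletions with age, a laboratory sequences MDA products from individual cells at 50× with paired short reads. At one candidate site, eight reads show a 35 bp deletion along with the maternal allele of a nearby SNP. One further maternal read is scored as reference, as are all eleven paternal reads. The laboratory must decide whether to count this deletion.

**1. Does the maternal reference read disqualify it?**

No. Mapping and clipping errors disguise deletion reads, and zero tolerance sacrifices nearly a third of true deletions.

**2. Which reads would disqualify it?**

A second non-supporting maternal read would, as would any paternal deletion read.

**3. Are eight supporting reads enough?**

That depends on the cell. Divide the number of candidates with c supporting reads by the number of positions with c phaseable reads. Fit this rate as k1 + k2·exp(−k3(c−2)), keeping parameters nonnegative. Eight must reach the smallest threshold from which the summed exponential term, representing errors, is under 10% of the summed rate.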